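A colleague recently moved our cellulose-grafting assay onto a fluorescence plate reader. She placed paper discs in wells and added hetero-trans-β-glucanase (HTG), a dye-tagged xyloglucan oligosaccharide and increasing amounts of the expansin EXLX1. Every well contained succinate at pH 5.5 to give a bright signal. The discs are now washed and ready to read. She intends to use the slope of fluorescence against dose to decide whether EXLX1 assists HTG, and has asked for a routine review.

The plate can answer her question only for pH 5.5. This is HTG's optimum, where EXLX1 tends to contribute very little, even though it stimulates grafting at 4.5 and, more modestly, between 6 and 6.8. A flat slope would thus be weak grounds for calling it ineffective. Switching to fluorescence offers no protection, because the dependence lies in the reaction itself.

She should lay out a new plate in four blocks, at pH 4.5, 5.5, 6.0 and 6.8. Each block needs at least three expansin wells, three matched-buffer wells and its own inactivated-enzyme blanks. She should verify the pH of complete mixtures and confirm that product accumulates linearly in every block. All washed discs should be read in one common buffer, so that the dye behaves identically.

For each block, she should give both the difference and the ratio of corrected rates, as a dim control exaggerates the ratio. Her dose series then belongs in whichever block responds. The expected pattern has only limited support from crude proteins, so her own plate should decide which block that is.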